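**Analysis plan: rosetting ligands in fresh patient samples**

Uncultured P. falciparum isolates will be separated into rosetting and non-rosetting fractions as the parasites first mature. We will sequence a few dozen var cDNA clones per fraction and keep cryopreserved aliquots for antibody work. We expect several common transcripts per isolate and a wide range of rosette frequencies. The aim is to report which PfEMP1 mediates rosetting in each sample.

**Candidates.** Every abundant transcript enriched in the rosetting fraction will advance, whatever its head structure and even if it appears at a low level in the other fraction. A few dozen clones cannot distinguish absence from rarity. Moreover, an exclusive variant can stain nearly all mature infected cells while another mediates rosetting. This is known from one culture-adapted line and is not established in uncultured isolates, so we will check function in ours.

**Binding.** Each NTS-DBLα will be incubated with uninfected erythrocytes at 100 µg/ml for one hour on ice, then detected by flow cytometry with domain-specific IgG. Known binding and non-binding domains will serve as controls.

**Disruption.** The antibodies will be compared at 0.1–100 µg/ml for one hour at 37°C, together with irrelevant and non-immune IgG.

**Assignment.** Where rosettes are too scarce to test, or no antibody blocks, binding will be the main evidence. We will keep all binders, set aside variants failing both assays when a rival passes, and make our firmest assignments where the assays agree.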